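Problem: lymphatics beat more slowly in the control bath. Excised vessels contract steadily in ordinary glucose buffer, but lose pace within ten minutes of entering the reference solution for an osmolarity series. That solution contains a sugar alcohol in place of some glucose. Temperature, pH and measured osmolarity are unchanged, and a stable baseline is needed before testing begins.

Check whether the substitute is sorbitol. It can cut rat diaphragm lymphatic frequency by up to about half, and normalization cannot separate its dose from osmolarity. Replace it with mannitol, keeping 16.5 mM glucose for that tissue.

Before rerunning, compare your glucose level with about 5 mM, because excess glucose can also suppress beating. Equilibrate in non-suppressive glucose-only buffer, then validate the mannitol control against it at equal osmolarity. Keep total mannitol exposure, including baseline, within the period of agreement. Expect about 20 minutes in rat diaphragm, and establish the limit afresh elsewhere.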